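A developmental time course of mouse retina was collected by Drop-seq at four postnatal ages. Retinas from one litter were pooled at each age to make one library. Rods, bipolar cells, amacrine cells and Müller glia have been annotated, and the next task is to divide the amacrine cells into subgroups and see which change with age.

Every count reflects both a cell and the library preparation it went through. For gene g, cell type t and library l, write approximately:

log2 expression = baseline(g,t) + biology(g,t,l) + preparation(g,l).

Subtracting two libraries within a cell type cancels the baseline:

log2 fold change = Δbiology(g,t) + Δpreparation(g).

With amacrine cells alone, these terms are inseparable, and PCA can turn either into subclusters. However, the preparation term has no t, so it should recur in rods and glia.

Therefore, before subsetting, compare libraries within every major type, and flag genes whose log2 fold changes all exceed 1 or all fall below −1. Retain coherent programs, since development can also act everywhere. Drop the unrelated remainder from the variable features before PCA, keeping their counts.

Nothing in this equation requires a mitochondrial or ribosomal gene name, so customary filters can miss offenders. In mouse, also drop the protein-coding genes Cmss1 and Cdk8, alongside Gm42418 and Malat1. Support for these four is observational, so compare clusterings with and without them. Firmly separating age from preparation requires replicate libraries.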